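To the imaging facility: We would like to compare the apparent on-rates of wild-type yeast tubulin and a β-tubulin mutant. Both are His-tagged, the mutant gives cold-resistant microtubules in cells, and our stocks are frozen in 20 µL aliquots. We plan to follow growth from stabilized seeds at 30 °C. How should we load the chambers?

Cold resistance suggests that your variant changes the very process that sets the assay's working range. Seeded growth needs enough material to extend the seeds, but not so much that it assembles in solution, and an eager assembler can cross that upper limit early. At wild-type loadings, your mutant might give nothing measurable and be written off as inactive.

Confirm wild-type growth at 0.5, 0.7 and 0.9 µM, then dilute the pure mutant from that range down to about 0.1 µM. Collect rates at several concentrations wherever it grows. If the two ranges don't overlap, compare the slopes of rate against concentration.

If no dilution works, compare a 1:1 blend with pure wild type at those three totals. This fallback rests on just one mutant, and its rates describe only the blend. Include wild type alone at 0.45 µM: if that fails while the blends grow, your mutant is contributing.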